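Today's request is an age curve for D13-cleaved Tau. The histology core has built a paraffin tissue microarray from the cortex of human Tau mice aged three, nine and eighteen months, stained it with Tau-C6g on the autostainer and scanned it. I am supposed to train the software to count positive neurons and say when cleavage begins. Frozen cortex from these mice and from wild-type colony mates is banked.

A quick curve would assign an onset of cleavage to a signal that might contain no cleaved Tau. This antibody can label paraffin-embedded mouse brain that has no epitope for it, and a scanner will count those neurons just as faithfully. I will label any counts as immunoreactivity only.

The banked cortex is more useful, since SDS-PAGE lets me compare bands with authentic cleaved protein. My standard will be recombinant human Tau (200 ng) incubated with active Caspase-6 (330 ng) for one and four hours at 37°C. The gel also needs undigested Tau, digested heat-soluble extract of human Tau brain, and 20 µg of lysate per mouse, wild types included.

I will titrate Tau-C6g until it sees the standard but ignores intact Tau, and avoid immunoglobulin heavy chains with a light-chain-specific secondary. Only Tau-sized bands missing from both negative controls will qualify.

Even then, empty lanes at three months cannot date the onset. Brain-derived Tau can escape detection after cleavage, and the evidence for this assay is thin. My digested extract checks this: if it loses Tau12 reactivity and keeps total Tau, yet shows no Tau-C6g band, I am probably missing cleavage.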